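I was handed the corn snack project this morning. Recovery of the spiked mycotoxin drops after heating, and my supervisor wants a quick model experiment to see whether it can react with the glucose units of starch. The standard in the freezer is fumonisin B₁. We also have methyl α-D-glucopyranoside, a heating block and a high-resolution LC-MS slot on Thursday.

Normally I would use methyl glucoside in place of starch, though it can consume an analyte without showing conjugates. That problem arises with citrinin, which needs real starch, α-amylase digestion and a search for products lacking both water and CO₂. My standard is fumonisin B₁, however, and the stand-in is an established way of seeing its conjugates. Citrinin's behavior gives me no reason to abandon it. I will heat the two together, run each alone as a control, and look for the ordinary ester, calculated as fumonisin + methyl glucoside − H₂O.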